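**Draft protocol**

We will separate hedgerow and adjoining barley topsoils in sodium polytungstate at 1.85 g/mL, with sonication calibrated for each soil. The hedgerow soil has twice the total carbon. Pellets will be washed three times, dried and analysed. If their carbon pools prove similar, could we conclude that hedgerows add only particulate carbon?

**Comments**

Unequal aggregate breakup is the obvious concern, but your calibration addresses it.

I would look instead at the liquid poured away before measurement. When a preparation sheds part of its target, samples that shed more look poorer than they are. Mouse brains can swap places in a ranking of amyloid aggregates after a harder spin, probably because it removes fragments of loose plaques.

Your washes remove organic matter from sodium-saturated pellets, and losses tend to increase with carbon content. The hedgerow may therefore lose more, hiding a real mineral-associated gain. Similar pools would not justify your conclusion.

Three washes cost roughly a tenth of total soil carbon, and spinning harder cannot retrieve what has dissolved. Please revise as follows.

1. Test the powder for C and N, and use a clean, low-nitrogen grade.
2. Aspirate the liquid and dry the unwashed pellet to constant mass near 50 °C.
3. Weigh and grind it, salt included.
4. Multiply carbon concentration by that mass and divide by starting dry soil mass.
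5. Compare summed fractions with bulk carbon for each soil before interpreting the pools.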